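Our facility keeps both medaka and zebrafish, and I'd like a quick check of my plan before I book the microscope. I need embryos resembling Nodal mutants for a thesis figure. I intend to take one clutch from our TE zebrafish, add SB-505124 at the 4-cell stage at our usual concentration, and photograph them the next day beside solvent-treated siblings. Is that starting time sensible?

Yes, it is. Dosing so early is a concern in medaka, whose embryos can disintegrate if they receive a Nodal inhibitor before blastula, and it calls for caution in similar fish with no established protocol. Your clutch comes from TE zebrafish, in which SB-505124 from the 4-cell stage reproduces the Nodal mutant phenotype. That is exactly what your figure needs, so there is no reason to postpone treatment. Keep the solvent concentration equal between the groups, book the microscope, and add the drug at four cells.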